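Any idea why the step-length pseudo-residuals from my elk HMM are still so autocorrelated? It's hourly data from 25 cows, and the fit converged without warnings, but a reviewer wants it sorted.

My best bet is a daily activity rhythm that the model doesn't capture. Elk move most around dawn and dusk, and an HMM with constant transition probabilities can't reproduce that, however cleanly it converges.

Plot the residual ACF for each cow out to 72 hours, along with residuals by hour and date. The patterns will tell you which of these fixes you need.

1. Peaks near 12 and 24 hours indicate the daily cycle. Add sine and cosine terms with both periods to the transition probabilities, then to the step means if needed. For long deployments, let the timing follow sunrise and sunset.

2. Residuals that stay high or low for particular cows or weeks suggest individual or seasonal differences. Add cow effects or season to the step means, paying attention to calving, migration and hunting.

3. Correlation over the first few lags can mean too few states. If you have two, try three, roughly resting, foraging and travelling. Keep the extra state only if it makes biological sense, since AIC tends to favour too many.

4. Short-lag correlation that survives this usually means that speed persists within states. Make the step mean depend on the previous step, using log(1 + length in metres) as a covariate through the DM argument in momentuHMM.

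Before refitting, check that missed fixes are NA rows on the hourly grid, because interpolated positions create autocorrelation themselves. Run each candidate from about 25 sets of starting values, as local optima rarely trigger warnings.

Some correlation will probably remain, and with this much data even trivial values cross the significance bands. Show the reviewer the ACFs before and after, compare observed step autocorrelation with that of simulated tracks, and report whether your conclusions change. If substantial correlation persists, bootstrap whole cows for your confidence intervals and refit to two-hourly data as a sensitivity check.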